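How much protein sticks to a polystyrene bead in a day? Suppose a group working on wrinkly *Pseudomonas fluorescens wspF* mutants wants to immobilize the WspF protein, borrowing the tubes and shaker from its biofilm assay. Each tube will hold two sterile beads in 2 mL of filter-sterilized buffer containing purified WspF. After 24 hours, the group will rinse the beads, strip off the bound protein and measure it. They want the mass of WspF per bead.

A bulk signal from a bead is the sum of contributions from everything on it that the assay detects. Within the linear range, we can write

S = B + k₁m₁ + k₂m₂ + …,

where B is the blank, each m is the mass of a contributor, and each k is its response per unit mass. One reading determines m₁ only when the other terms are known or absent.

Extra terms arise when beads are colonized by a living, shaken *wspF* culture. Bench observation of a single clone shows that such a culture can yield smooth colonies alongside wrinkly ones, which is why both types are counted in the inoculum and the harvest.

These tubes, however, contain purified protein in sterile buffer. There are no cells to carry over from a stock and none to mutate during shaking. The sum reduces to S = B + km, giving m = (S − B)/k.

Take k from the usual protein standard curve, calculate the mass in the whole eluate from both beads, and divide by two to report WspF per bead.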